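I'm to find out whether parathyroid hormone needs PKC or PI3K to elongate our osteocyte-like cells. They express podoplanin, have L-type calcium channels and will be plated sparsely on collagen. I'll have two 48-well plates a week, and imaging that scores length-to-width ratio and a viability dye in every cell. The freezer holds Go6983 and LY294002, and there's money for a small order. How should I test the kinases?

The usual worry is that dying cells won't elongate, but the dye will let me exclude those. What bothers me more is that using only our stock would give me a single witness for each enzyme. Whatever else an inhibitor does to the response gets reported under its target's name. Sleep researchers meet this with ivermectin: it's given to silence engineered neurons, but at high doses it keeps even control mice awake, making the neurons seem necessary for sleep.

What could my drugs do without their kinases? Both reportedly affect L-type channels, which these cells have. I expect 10 µM Go6983 and 25 µM LY294002 each to stop elongation, and I could easily draw two kinase arrows for what may be one channel effect.

Repeating the plates won't expose a shared off-target, and nor will the dye or a phosphorylation blot. So the first run gets unrelated inhibitors too: a PKC-zeta pseudosubstrate, and wortmannin at up to 1 µM, topped up and checked against phospho-Akt. I'll add PMA without hormone to see whether PKC activation suffices, and dose series of nifedipine and diltiazem. If the second inhibitors spare elongation while the channel blockers stop it, I'll leave both kinases unassigned, then knock down the channel and measure whether the original drugs reduce calcium entry.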